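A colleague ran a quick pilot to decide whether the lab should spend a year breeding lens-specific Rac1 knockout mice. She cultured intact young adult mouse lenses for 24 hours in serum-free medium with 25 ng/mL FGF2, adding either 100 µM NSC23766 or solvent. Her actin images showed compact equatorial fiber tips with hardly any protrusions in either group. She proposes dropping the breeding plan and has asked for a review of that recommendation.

This pilot cannot settle the breeding decision. At 25 ng/mL, FGF2 already suppresses Rac-dependent protrusions and compacts the tips, leaving little for NSC23766 to change. Repeat both arms at 1 ng/mL, which is enough for a day's maintenance. Do not double the inhibitor, as that makes fibers abnormal.

Before interpreting anything, verify that solvent controls resemble freshly fixed lenses, with smooth hexagons at the fulcrum and lamellipodia posterior to them. The recommended dose is approximate and can itself diminish lamellipodia, so resolve any mismatch by comparing 0, 0.5, 1 and 5 ng/mL.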